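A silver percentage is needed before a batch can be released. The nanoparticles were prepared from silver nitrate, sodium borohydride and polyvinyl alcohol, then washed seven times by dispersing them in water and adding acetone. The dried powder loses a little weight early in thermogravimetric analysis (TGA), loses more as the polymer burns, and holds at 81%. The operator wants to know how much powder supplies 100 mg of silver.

**Likely complication.** The residue may include sodium borate formed from the reductant. Its low solubility in acetone-rich mixtures lets it return to the pellet even after seven washes, and heating only drives off its water. The batch therefore contains at most 81% silver. Loss below about 200 °C may be hydrate water, but borate can be present without it.

**Possible size.** The salt can reach roughly a fifth of the crystalline material, enough to cut a dose by about a sixth. Supporting data are scarce, so check each batch.

**Procedure.**

1. Acquire an X-ray pattern between about 5 and 90° 2θ using a copper source. Inspect the region below silver's first reflection near 38° for borates such as tincalconite.

2. Obtain weight fractions for all crystalline phases by Rietveld refinement. These omit polymer and amorphous borate, and strong absorption can make silver's share read low.

3. Estimate the silver fraction as R × S / (S + 0.69T). Here R is 0.81, S and T are the refined silver and tincalconite fractions, and 0.69 converts hydrated salt to its dry mass.

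4. Base the release value on a direct assay. Digest a weighed sample in nitric acid and determine silver by plasma emission, atomic absorption or thiocyanate titration. Divide 100 mg by the measured fraction to get the powder mass.

5. Compare the assay with the residue. If they agree, the residue is consistent with pure silver. If the assay is lower, measure boron and sodium.

**Remedy.** Centrifuge in water alone, dialyze or ultrafilter, and then repeat the assay. Powder shown to be free of salt needs no correction.

**Downstream use.** Borate may wash out of membranes coagulated in water, but expect it to remain in coatings that are simply dried.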